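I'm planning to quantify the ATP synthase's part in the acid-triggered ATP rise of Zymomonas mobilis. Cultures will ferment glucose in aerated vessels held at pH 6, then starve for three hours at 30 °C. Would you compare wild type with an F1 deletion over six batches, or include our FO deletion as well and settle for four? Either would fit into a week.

Best answer: The familiar objection is that these mutants need oxygen and tolerate acidic medium badly, but your growth conditions already deal with that.

What concerns me is letting a single knockout define everything that a function does. Functions often depend on the same components, so a knockout can disable several, and the one you had in mind collects all the credit. With intramembrane proteases, changing a catalytic aspartate can remove both cleavage and protective binding to a partner. Cleavage seems necessary for protection until a different inactive mutant turns out to protect perfectly well.

Your F1 deletion resembles the aspartate mutant, with substrate-level ATP production as the unnoticed loss. Subtracting its flat trace would assign essentially the whole rise to the synthase, and extra batches would merely repeat any overestimate.

Take the second option, with one addition. A starved F1 deletion can respond weakly even to glucose, so its silence after acid doesn't identify the source of wild type's ATP. An FO deletion can respond normally to glucose and still show a reduced acid response. These behaviours are unexplained and not widely tested, so check your own batches.

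Split every starved strain three ways: acid sufficient for a 3.5-unit drop, a mock pulse, and 5 mM glucose. Work out the change in ATP per biomass, minus the mock change. Look at glucose first, and use a mutant as acid background only if it keeps up with wild type there.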